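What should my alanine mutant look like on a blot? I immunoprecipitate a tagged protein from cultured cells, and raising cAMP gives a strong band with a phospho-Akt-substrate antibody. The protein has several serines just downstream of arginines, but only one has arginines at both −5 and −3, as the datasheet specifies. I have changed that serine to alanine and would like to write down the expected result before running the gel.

Best answer: Expect the band to remain, possibly weaker. These antibodies also bind PKA-type sites, which have arginines at −3 and −2 and may lack one at −5. If cAMP drives phosphorylation of several of your serines, you will probably have to mutate them together to lose the signal. Motif fit cannot tell you how much each supplies.

Map the responsive sites by mass spectrometry of treated and untreated protein, noting coverage gaps. Then blot wild type, each single mutant and combinations, with and without stimulus. Divide every phospho-signal by total recovered protein and calculate:

Retained fraction = (mutant stimulated − mutant basal) / (wild-type stimulated − wild-type basal).

Add substitutions until induction reaches background, and check that the resulting protein still works. A surviving band does not clear your original serine, so test it on endogenous protein with a mutant-validated, site-specific antibody. Use inhibitors to identify the kinase, which could well be PKA.

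The mutant evidence behind this advice is narrow and qualitative, so let your own panel settle the matter.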